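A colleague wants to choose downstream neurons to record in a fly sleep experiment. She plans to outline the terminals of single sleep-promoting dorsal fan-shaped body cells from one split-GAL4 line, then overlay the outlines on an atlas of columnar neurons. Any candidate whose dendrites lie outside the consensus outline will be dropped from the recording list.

A consensus outline is the usual choice, but it preserves any error common to the line. Arbors cover only part of a fan-shaped body layer in one or more split-GAL4 lines, reportedly including types that are complete elsewhere, so she could discard real partners. She should compare the fractional widths of known layer-spanning types in her line and an unrelated one, using the same reporter. Any partial outline also needs confirming with another driver or, failing that, electron microscopy. Meanwhile, she should compute overlaps for both partial and full coverage and drop only candidates excluded by both.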